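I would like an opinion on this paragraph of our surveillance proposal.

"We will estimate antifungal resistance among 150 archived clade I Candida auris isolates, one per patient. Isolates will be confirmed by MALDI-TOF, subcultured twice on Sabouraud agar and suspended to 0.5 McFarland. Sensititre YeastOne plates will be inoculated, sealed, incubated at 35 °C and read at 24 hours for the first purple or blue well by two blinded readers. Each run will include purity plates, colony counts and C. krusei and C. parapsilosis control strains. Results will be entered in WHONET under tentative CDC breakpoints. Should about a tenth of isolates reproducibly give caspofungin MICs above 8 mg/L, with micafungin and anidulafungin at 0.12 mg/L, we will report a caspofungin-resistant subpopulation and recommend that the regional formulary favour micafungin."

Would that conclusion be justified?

The number entered in WHONET is several steps removed from drug failure in a patient. An archived isolate becomes an inoculum, meets the drug in a plastic well, and reduces a dye if enough cells remain metabolically active. A pink well therefore shows activity under those conditions without explaining it.

Misidentification, mixed cultures and heavy inocula could all raise MICs, but MALDI-TOF, purity plates and colony counts address them. Degraded drug or adsorption to plastic could weaken caspofungin, although a general loss should also shift the control strains and the other isolates. Two subcultures are unlikely to change resistance in a tenth of the collection.

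The harder problem is how the cells respond. C. auris can keep growing at high caspofungin concentrations through cell wall stress responses, including increased chitin synthesis. This paradoxical growth is much more characteristic of caspofungin than of the other echinocandins. Reading the first purple or blue well handles it when there is a clear window of inhibition, but residual growth can keep the entire row pink and produce an MIC above 8 mg/L. Both readers would agree, repeats could match, and the control strains would pass because they need not share this behaviour.

The companion results favour that explanation. All three drugs inhibit glucan synthase, and FKS1 mutations conferring such high caspofungin MICs would usually raise micafungin and anidulafungin MICs well above 0.12 mg/L. An unusual drug-selective mutation remains possible, but these plates cannot distinguish it from tolerance, and applying a tentative breakpoint does not settle the matter.

The conclusion would very probably be unjustified, with a substantial risk of overstating resistance and changing the formulary needlessly. Two changes are warranted. Base echinocandin resistance estimates on micafungin and anidulafungin, describing isolated caspofungin elevations as unconfirmed and insufficient for a formulary recommendation. Then sequence FKS1 in the discordant isolates, treating a wild-type result as support for an assay effect and a recognised resistance mutation as a concern for the whole class.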